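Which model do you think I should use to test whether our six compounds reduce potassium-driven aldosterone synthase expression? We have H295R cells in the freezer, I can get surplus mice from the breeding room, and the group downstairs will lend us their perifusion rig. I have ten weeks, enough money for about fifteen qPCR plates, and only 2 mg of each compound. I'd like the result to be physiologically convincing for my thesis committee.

I'd screen all six in H295R cells, then confirm the best one or two in perifused adrenals from female mice. That gives you human cells and native tissue within your 2 mg. Request females now, because a small potassium rise roughly doubles their Cyp11b2 mRNA, while male tissue may give you no induction to inhibit. That may vary with strain and stimulus, so pilot first.

1. In weeks 1 to 3, expand the cells and confirm that about 15 mM potassium induces CYP11B2 severalfold after overnight low serum, comparing 6 and 24 hours. Check that your primers distinguish CYP11B1. Allow two plates, and aliquot 10 mM DMSO stocks.
2. In weeks 4 and 5, screen at 1 and 10 µM in three independent experiments, using five plates. Include unstimulated cells, matched DMSO, nifedipine and a viability assay.
3. In weeks 6 and 7, spend three plates on concentration responses for the winners while confirming induction in tissue. Feed potassium-deficient chow overnight before dissections, though this may not be essential.
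4. In weeks 8 and 9, use three plates for quartered adrenals from about six similarly aged females per treatment. At 0.15 mL/min, equilibrate in 3 mM potassium for 30 minutes, add compound or vehicle for 60, then raise potassium to 5 mM for 90, continuing treatment. Keep the opposite gland at 3 mM as its control. Measure Dab2 alongside Cyp11b2 and your reference gene to check glomerulosa content.

That leaves a week and two plates spare. Freeze all supernatants and perifusates for aldosterone measurement. If the rig gives trouble, pilot static slices at 8 to 10 mM potassium for about six hours. If your H295R cells barely respond to potassium by week 3, borrow HAC15 cells or go straight to tissue.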